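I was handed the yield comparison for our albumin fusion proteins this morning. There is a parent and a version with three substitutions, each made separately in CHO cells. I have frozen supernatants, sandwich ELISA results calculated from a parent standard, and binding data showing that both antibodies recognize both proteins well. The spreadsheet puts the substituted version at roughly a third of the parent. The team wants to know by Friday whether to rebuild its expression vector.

If I simply report poor expression, I may be blaming the cells for something the assay did. That spreadsheet assumes both proteins give the same signal per nanogram. The binding data cannot tell me that, because nobody tested detection after capture. Being held at one site might change another, though that mechanism is unproven. Checking dilution linearity won't help me either, since a constant factor follows the sample through every dilution.

So I need a small purified lot of each fusion from our CHO process, with concentrations assigned by A280. I'll titrate them side by side in blank conditioned medium, fit four-parameter logistic curves and inspect parallelism. Then I'll work out r, the substituted protein's apparent concentration on the parent curve divided by its known concentration.

An r near one third would account for the whole gap, while an r near one would leave it standing. Either way, I'll reread the supernatants against matching standards and check five spike levels over several days.

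If purification can't happen by Friday, I'll compare stained-gel bands by densitometry. The vector can wait.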